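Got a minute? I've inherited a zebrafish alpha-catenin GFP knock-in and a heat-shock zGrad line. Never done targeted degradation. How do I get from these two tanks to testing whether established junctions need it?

Breed fish in which all the alpha-catenin is tagged, let their junctions form, then heat shock and image. zGrad destroys GFP-tagged proteins, so fading fluorescence reports depletion, but any untagged protein survives and can mask the result.

- Cross the two lines and pilot on the double carriers straight away. Check that junctional GFP actually falls before spending three months raising their unshocked siblings. Meanwhile, incross the knock-in to confirm that homozygotes are healthy and fertile.
- Cross double-carrier males to homozygous knock-in females. This avoids untagged maternal protein and maternally deposited zGrad. With a father heterozygous for both, a quarter of embryos will be homozygous and carry zGrad.
- Start with an accessible epithelium, such as the epidermis at 24 to 30 hours. Transfer embryos into prewarmed medium at 38°C for 30 to 60 minutes, then return them to 28.5°C.
- Image beforehand and every 10 to 15 minutes for about six hours, expecting depletion over a few hours. Inject a red membrane marker mRNA at the one-cell stage, because your cell outlines will vanish with the GFP.
- Compare against shocked homozygotes without zGrad, shocked zGrad fish without the tag, and unshocked experimental siblings to catch leak. Shocked knock-in heterozygotes with zGrad lose protein already built into their junctions, so don't count them as negatives. The untagged protein may or may not hold those junctions, so check by scoring them separately against shocked heterozygotes without zGrad.

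Aim for about ten embryos per group from each of three clutches, score gaps, rounding and extrusion blind, and genotype afterwards. Follow contacts that existed before the shock between cells that don't divide, since that separates maintenance from new assembly. Fix some siblings for E-cadherin and actin staining.

If GFP persists or returns, repeat the shock after a few hours. If it disappears but junctions hold, confirm protein loss with an alpha-catenin antibody and consider paralogues before calling it dispensable. If embryos fall apart too quickly, shorten the shock or inject heat-shock zGrad DNA to make mosaics.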